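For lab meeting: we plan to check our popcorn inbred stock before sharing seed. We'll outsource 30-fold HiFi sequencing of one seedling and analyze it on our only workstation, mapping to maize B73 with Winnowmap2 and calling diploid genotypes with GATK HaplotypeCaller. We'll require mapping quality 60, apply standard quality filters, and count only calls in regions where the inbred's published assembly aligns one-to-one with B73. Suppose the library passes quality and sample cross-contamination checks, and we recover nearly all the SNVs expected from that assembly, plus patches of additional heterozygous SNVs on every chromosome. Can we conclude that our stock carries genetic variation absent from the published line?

Recovering nearly all the expected SNVs tells me that this is very likely the right inbred. The extra heterozygous calls need their own explanation. Contamination has been checked, and random errors in 30-fold HiFi data should rarely produce clusters of well-supported alleles. Residual heterozygosity or an old outcross could produce patches, so real variation is possible.

But my expected and observed variants reach B73 by different routes. The expected set comes from aligning long assembled sequences, while the observed set comes from placing individual reads. Maize lines differ greatly in their duplicated sequence. If the popcorn has two copies of a segment and B73 has one, reads from both can pile onto that single copy. Fixed differences between the copies then look heterozygous to a diploid caller, even in a completely homozygous plant. I would expect that to give patches on every chromosome too.

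Do my filters exclude it? Mapping quality 60 means that a read has no close competing placement in B73, which is exactly the situation when its true source is missing. Long reads and Winnowmap2 help with repeats, but cannot supply an absent locus. The one-to-one restriction may remove some duplications, yet it can retain the best orthologous pair and simply leave the extra copy unaligned. Reads from that copy still enter the retained region. So the published line itself could give this result.

I can separate these explanations without more sequencing or tying up our only workstation with a full rerun. I'll extract the reads covering the patches and remap them to the whole published popcorn assembly. If the two apparent alleles separate onto different loci, the heterozygosity was an artifact. If they remain together at ordinary single-copy depth, which argues against a collapse in that assembly, real variation becomes credible.

Until then, the risk of mistaking duplicated sequence for heterozygosity is too substantial for me to conclude that our stock carries new variation.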